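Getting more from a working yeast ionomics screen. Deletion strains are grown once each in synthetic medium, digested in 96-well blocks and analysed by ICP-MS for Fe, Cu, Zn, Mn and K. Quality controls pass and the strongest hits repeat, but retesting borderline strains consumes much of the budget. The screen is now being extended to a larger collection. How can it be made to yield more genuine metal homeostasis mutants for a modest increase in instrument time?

I'd put the effort into ranking strains better before retesting, mainly by scoring the whole element profile and measuring a few more elements. Uptake and rinsing take much of each sample's time, so adding P, Mg, S, Co, Ni, Mo and Cd, as your instrument allows, costs little. Supply Co, Ni and Cd at levels shown not to slow growth, since they report on the transporters that also carry iron, zinc and manganese. Mo can rise in iron or copper uptake mutants even when Fe and Cu look normal. That may depend on conditions, so first check that your medium contains molybdate and that fet3, ftr1 and ctr1 deletions show the rise.

Normalise to biomass using OD, checked against P and Mg, then calculate robust z-scores from each plate's median and median absolute deviation. Correct for well position, run order and growth, since slow growers produce many nonspecific hits. Randomise strains if related genes share plates.

Rank by multivariate distance and similarity to known mutants. Modest, coherent shifts in several elements are more convincing than one borderline value, especially if other members of the same complex or pathway agree. Published yeast ionome data provide further support for free. Try this on your existing results first, to see whether it predicts which borderline strains repeated. Keep strains with clearly high Mo alone alongside those with low Fe or Cu, but check growth under iron chelation and on glycerol, since mitochondrial defects also raise Mo.

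Spend the extra time on one fresh culture of the top 5 to 10%, reserving full replication for those that repeat. If the yield stays low, screen a subset under mild iron or zinc limitation, which exposes defects that replete medium hides.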